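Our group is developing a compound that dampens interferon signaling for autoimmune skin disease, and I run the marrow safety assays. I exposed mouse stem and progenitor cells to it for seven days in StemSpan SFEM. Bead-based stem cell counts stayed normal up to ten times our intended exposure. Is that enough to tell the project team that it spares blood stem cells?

Hold that statement until you have retested in albumin-free polyvinyl alcohol medium, where inflammatory cytokines stay low. Albumin-based SFEM drives differentiation and cytokine secretion and can conceal reliance on basal interferon signals, so even your tenfold margin may mislead.

Test vehicle and compound in both media using the same donors. After a week, divide treated stem cell counts by vehicle counts and compare log ratios within donors. Flag any loss appearing in polyvinyl alcohol, and measure unbound compound, since albumin could reduce exposure. Neither culture establishes safety for human cells or dormant stem cells in vivo.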